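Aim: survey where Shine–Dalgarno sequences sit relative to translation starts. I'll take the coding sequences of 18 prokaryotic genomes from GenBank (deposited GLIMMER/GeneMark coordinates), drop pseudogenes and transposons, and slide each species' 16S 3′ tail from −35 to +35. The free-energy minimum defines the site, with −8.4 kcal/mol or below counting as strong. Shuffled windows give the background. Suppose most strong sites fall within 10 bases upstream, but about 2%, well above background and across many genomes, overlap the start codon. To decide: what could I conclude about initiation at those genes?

Every position in this survey is measured from a predicted start codon, so the 2% must be set beside the error rate of those predictions. GLIMMER and GeneMark find genes well but choose the wrong start in roughly several percent of cases, sometimes over 10%. Among an illustrative 10,000 genes with strong sites, only 200 suitably misplaced starts would produce the whole result. Annotation error is large enough to explain most of it.

Those errors would also land in just this position. The complement of a typical 16S tail reads UAAGGAGGUGAU, which itself contains GUG, a permitted start codon. Strong sites are especially likely to include that triplet, and near matches can contain AUG. When it lies in frame with the real start a few codons downstream, a predictor can choose it and slightly lengthen the gene. An ordinary upstream Shine–Dalgarno sequence then appears to overlap the start. Shuffling cannot expose this because the motif is real, and recurrence across genomes is expected because the annotation methods are shared.

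A second contribution comes from the start codon itself, which supplies pairing bases that shuffling scatters. Three bases cannot approach −8.4 kcal/mol alone, but can push borderline matches over the threshold. Holding the start codon fixed in the shuffles would measure this contribution.

The result would therefore not establish an unusual mode of initiation. The likeliest reading is that most of these genes have misannotated starts and initiate conventionally a little downstream. Each should be checked for an in-frame AUG, GUG or UUG roughly 5 to 13 bases beyond the motif, and the set checked for an excess of annotated GUG starts. Orthologue alignments, N-terminal peptides or initiation-site ribosome profiling can then support corrected coordinates. Only genes whose overlapping start survives those checks are candidates for different initiation.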